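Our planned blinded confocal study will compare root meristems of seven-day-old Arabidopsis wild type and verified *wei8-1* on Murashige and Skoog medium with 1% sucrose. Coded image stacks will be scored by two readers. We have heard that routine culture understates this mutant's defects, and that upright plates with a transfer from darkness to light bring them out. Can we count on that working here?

Yes. In this mutant, at this age and on sucrose medium, the treatment strongly impairs gravitropism and causes meristems to degenerate, while wild type stays healthy. Both defects stem at least partly from too little auxin. Horizontal plates with 0.6% agar give a milder phenotype, and the unexplained origin of that difference is no obstacle to using it.

We will grow both genotypes side by side on vertical 1% agar at 22 °C, for three days in darkness and four in continuous light. Readers will score propidium iodide-stained tips, and we will compare the fractions degenerated.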